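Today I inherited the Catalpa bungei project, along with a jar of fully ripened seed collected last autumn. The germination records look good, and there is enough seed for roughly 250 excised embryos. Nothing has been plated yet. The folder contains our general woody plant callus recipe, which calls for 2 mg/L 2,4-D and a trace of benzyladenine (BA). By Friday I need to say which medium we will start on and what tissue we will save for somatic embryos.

Mature embryos of this species tend to form lasting callus when cytokinin dominates, whereas recipes like ours give brown tissue that dies on subculture. I will therefore start on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid, expecting roughly half to form green callus. I must save those firm green lumps, however unpromising they look. Embryogenic tissue arises from them later, after a passage on DKW medium and a return to MS salts, both still rich in cytokinin. Evidence across genotypes is lacking, so I will confirm that ours actually make embryos.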